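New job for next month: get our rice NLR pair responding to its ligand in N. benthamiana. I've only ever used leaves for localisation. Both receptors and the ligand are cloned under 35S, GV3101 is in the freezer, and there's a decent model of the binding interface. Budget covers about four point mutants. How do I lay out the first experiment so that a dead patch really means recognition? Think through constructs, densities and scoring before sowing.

I'd build the experiment around a matched comparison: the pair with ligand should kill, while an equally expressed interface mutant should not. Assuming the ligand is a protein effector, express it without its signal peptide.

Include these patches:

- The pair plus ligand is your test.
- The pair plus empty vector, and each component alone, reveal autoactivity or toxicity.
- Each receptor separately with ligand shows whether both are needed.
- GFP and a known trigger such as INF1 check the plants.

Spend two mutants on the ligand interface, one on the sensor interface and one on the executor's P-loop. Charge reversals at exposed contacts are good bets. A sensing domain may also hold a receptor off, so mutating it can cause death without ligand. To check yours, compare the mutant and wild-type sensors, each with executor but no ligand. If the mutant is more active, rely on the ligand and P-loop mutants as your negatives.

Use plants aged four to five weeks, grown at 22 to 24 °C. Resuspend overnight cultures in 10 mM MES pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone for two hours. Start at a final OD600 of 0.2 per receptor and 0.4 for ligand, equalising totals with empty vector.

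Pilot the wild types first. Some rice executors, such as RGA4, kill alone, so if the pair is autoactive, raise the sensor to executor ratio.

Rotate positions across two leaves on six plants, in three independent batches. Score blind on a fixed 0 to 6 scale at day five. Blot spare patches at 24 to 48 hours, before collapse, since an unstable mutant also looks like lost recognition.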